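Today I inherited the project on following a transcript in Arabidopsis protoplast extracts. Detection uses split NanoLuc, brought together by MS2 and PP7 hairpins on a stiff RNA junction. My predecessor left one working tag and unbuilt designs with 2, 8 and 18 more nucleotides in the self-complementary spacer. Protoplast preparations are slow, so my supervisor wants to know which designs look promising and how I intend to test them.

My instinct is to rank them from shortest to longest, but extending a rigid helix also swings one hairpin around relative to the other. I need the angles.

First I will fold each whole tag and count the base pairs added to the working version. These inserts pair with themselves, so my starting counts are half the nucleotides: 1, 4 and 9. I would not halve anything already listed in base pairs.

Next I convert, using 33 degrees and 0.28 nm for each pair. The rotations are about 33, 130 and 300 degrees, and the extensions are about 0.3, 1.1 and 2.5 nm. The smallest insert should stay bright. The middle one approaches a half turn and may be dark. The longest approaches a full turn and should recover some light despite the gap. My ranking is therefore 2, 18, 8. Applying the twist to every nucleotide would have put 8 closer to alignment than 18.

Junctions distort these estimates, and the reasoning has support from only one scaffold family. I will therefore locate the real minimum and rebound with in vitro transcripts covering 0 to 22 added nucleotides. Recovery at greater length would argue against distance alone. I will check dark constructs for misfolding, and I won't expect a cycle if the spacer proves unstructured.

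Then I will test both hairpin orders, since a swap can extinguish a tag. Stem and linker changes can wait, as floppy protein linkers are unlikely to make up for hairpins pointing apart. If we later add a fluorescent protein to the reporter, I will retest nearby spacers.

For the plates, I need low-affinity SmBiT, a flexible benchmark tag, and single-hairpin and binding-defective controls that should stay dark. Everything gets divided by reporter without RNA. I will titrate first and compare equal amounts, because surplus RNA separates the reporter halves and lowers the signal.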